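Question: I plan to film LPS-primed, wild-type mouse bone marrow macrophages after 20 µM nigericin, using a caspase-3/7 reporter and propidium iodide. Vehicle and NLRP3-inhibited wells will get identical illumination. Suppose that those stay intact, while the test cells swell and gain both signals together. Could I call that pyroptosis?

Best answer: Phototoxicity is the usual objection, but intact controls under the same light would dispose of it.

A subtler issue is whether the trigger distorts what you score, as when DTT induces membrane recycling in yeast but probably inhibits the tag cleavage used to measure it. Nigericin can make cells with active apoptotic caspases look necrotic, probably osmotically. That misclassification, however, concerns gasdermin D-deficient macrophages, which divert to apoptosis. Accounts conflict, so people using those should check against 5 mM ATP.

Your cells are wild type, where nigericin is a standard inducer of pyroptosis and swelling reflects real lysis. So yes, keep your trigger. Pyroptotic cells also activate the reporter, so its positivity is no contradiction. Report swelling with simultaneous signals, prevented by NLRP3 inhibition, as pyroptosis.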